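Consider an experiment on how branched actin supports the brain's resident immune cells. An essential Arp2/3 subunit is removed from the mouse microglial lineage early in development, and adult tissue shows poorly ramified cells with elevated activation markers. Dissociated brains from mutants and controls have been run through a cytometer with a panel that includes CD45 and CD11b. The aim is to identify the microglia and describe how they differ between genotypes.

Start with a single cell. Its shape, activation markers, CD45 and CD11b often change together in inflammation, but nothing forces them to. After developmental Arp2/3 loss, a reactive cell can keep low CD45 and lose CD11b.

Now suppose that a fraction f of cells loses much of its CD11b while the rest stay near control levels. The sample forms two clouds in the CD45-low band. Of N microglia, a conventional CD11b-high gate retains only about N(1 − f), and those are the cells most like controls. Both abundance and change are underestimated. Extending the gate toward higher CD45 cannot recover cells that moved down the CD11b axis.

It follows that CD11b must be measured after selection. Choose live CD45-positive singlets, exclude CD3, CD19, Ly6C and Ly6G, and examine every CD11b level in the CD45-low band, using a fluorescence-minus-one control for background. If two clouds appear, gate each, calculate f = low/(low + high) per mouse, and give both markers' intensities for each cloud.

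The pattern's generality is uncertain, so confirm it in sections by scoring CD11b among cells identified with parenchymal PU.1 or validated IBA1.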